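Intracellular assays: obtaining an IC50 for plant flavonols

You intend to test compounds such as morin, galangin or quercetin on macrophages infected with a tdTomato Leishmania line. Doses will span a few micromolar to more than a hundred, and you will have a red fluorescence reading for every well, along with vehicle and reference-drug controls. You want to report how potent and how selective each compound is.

The standard procedure treats fluorescence as parasite load, which fails when the compound contributes background. Galangin and fisetin do so from about 30 µM, and morin from about 75 µM. The dose response is lost, so real activity can be missed. Washing and blank subtraction do not clear the background, although this rests on little evidence. A reference drug that behaves well does not validate the other compounds.

Plan on counting from the outset.

1. Infect macrophages on chamber slides and apply the dose series, keeping untreated infected controls. Treatment for 48 hours is suitable.
2. Stain with Diff-Quik. Record the amastigotes in 200–500 macrophages from each culture.
3. Work out the infection index by multiplying the percentage of infected macrophages by the number of amastigotes per infected macrophage.
4. Convert to inhibition with 100 × (1 − treated index/control index), and estimate the IC50 by nonlinear regression. If no dose achieves 50%, state that the IC50 exceeds the highest one tested.
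5. Determine the macrophage CC50 for the same exposure and divide it by the IC50 to give selectivity. Galangin is toxic close to its IC50, and fisetin is toxic at doses too low to halve infection.

Then establish which plate readings are usable. The thresholds above come from L. amazonensis in RAW 264.7 cells with 535/25 excitation and 595/35 emission filters. Whether quercetin, primary macrophages or other optics share the problem is unsettled, so test your own combination.

6. Give uninfected macrophages each dose or vehicle, and process them exactly as you do infected wells.
7. Reject fluorescence at any dose where the added signal is appreciable beside that of the parasites.
8. Compare the readings with your counts. Believe the counts when they decline and fluorescence stays level or increases.

If the remaining readings yield no IC50, quote only percent inhibition from them, and take the IC50 from the slides.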